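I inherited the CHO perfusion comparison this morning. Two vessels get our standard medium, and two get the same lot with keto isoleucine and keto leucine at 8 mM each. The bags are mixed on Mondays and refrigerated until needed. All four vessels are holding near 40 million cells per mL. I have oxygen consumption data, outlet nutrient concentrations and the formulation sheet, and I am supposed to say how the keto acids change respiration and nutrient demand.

Most people would start by subtracting each outlet value from the recipe concentration. That assumes the bags still contain what was weighed in. At doses like ours, keto isoleucine may take out something like half the riboflavin without any cells present, and keto leucine may contribute. I would book that loss as uptake. Since respiration needs riboflavin-derived cofactors, I could misread the oxygen data too. Thiamine worries me less, as its level holds even when adducts form.

So I need riboflavin measured in both kinds of bag, by standard addition to rule out ion suppression. Support for the size of the loss is slim and its rate is unknown, so I cannot just apply a factor. I will also sample week-old bags and cell-free medium held under vessel conditions.

Then q = [D × (Cin − Cout) − L]/Xv, with D the perfusion rate, Cin and Cout that vessel's measured inlet and outlet, L the chemical loss per volume per day, and Xv the viable density.

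If the media match all week, nothing needs fixing. Otherwise I will replenish riboflavin, confirm the level, and see whether any respiration difference survives.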